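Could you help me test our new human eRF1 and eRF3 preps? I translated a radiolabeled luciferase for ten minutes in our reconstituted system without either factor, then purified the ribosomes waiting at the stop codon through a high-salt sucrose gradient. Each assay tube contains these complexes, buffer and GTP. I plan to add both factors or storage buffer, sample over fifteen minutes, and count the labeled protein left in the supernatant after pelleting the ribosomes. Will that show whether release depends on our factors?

The standard test compares signal with and without the factors, and its weakness is that the omission signal can stay high during hours of ongoing translation. Mismatched aminoacyl-tRNAs apparently decode the stop, producing longer proteins that still work. Labs differ on this, so anyone using that format should check product size.

That route needs free aminoacyl-tRNAs and elongation factors, however. Your gradient removed them, and you add none back. Your ribosomes cannot move past the stop, and you are measuring release directly, so go ahead as planned.

Divide one batch of complexes between factors and storage buffer, and take matched samples starting at time zero. Stop and pellet them identically, then divide supernatant counts by total counts. Subtract the starting value and plot both curves. The buffer curve measures background from spontaneous hydrolysis and complex breakdown. Repeat with independently prepared complexes.

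Release well above that background shows that your factors work. If the curves coincide, troubleshoot the proteins and complexes in the ordinary way. You do not need to search for extended products.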